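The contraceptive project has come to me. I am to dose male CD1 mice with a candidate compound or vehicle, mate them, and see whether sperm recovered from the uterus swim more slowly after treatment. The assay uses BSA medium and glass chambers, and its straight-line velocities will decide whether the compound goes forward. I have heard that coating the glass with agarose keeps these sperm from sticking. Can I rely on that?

Without a coating, I should expect around three quarters of fresh uterine sperm to be caught by the head at least part of the time, BSA notwithstanding. Caught cells barely advance. A compound that merely changed stickiness could therefore look as though it changed speed, and excluding those cells would leave me judging only the free ones.

Agarose does make tracking feasible, but I don't know how many cells will still catch on it, so it has to earn my trust. I will coat slides and coverslips with 0.5% (w/v) agarose in purified water, dry them overnight, and make chambers about 20 µm deep. One fresh flush will be divided between these and our regular chambers at matching depth. For each, I will count attached heads in about 200 motile cells and check that tail vigour is the same. Easily obtained epididymal sperm won't do, as they hardly stick to begin with.

If few cells attach on agarose, both treatment arms go on it, with attachment reported beside speed. Otherwise I will postpone dosing until I have a surface that passes.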